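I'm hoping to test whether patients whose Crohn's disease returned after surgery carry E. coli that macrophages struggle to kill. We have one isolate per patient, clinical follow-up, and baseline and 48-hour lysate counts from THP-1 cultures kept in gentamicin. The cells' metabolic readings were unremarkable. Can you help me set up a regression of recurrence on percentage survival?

First check your predictor. Isolates that exit alive are killed by gentamicin and score as cleared, despite normal metabolic readings, which could create or conceal an association.

Repeat the infections, washing twice and withdrawing antibiotic about two hours before each harvest. Plate each well's entire supernatant (S) and lysate (L). For every isolate, also plate macrophage-free supernatant at intervals, since optical density can overlook initial divisions, and shorten the withdrawal if counts increase.

Then model recurrence using both L/baseline and S/(S+L). Don't classify isolates with high release as easily killed.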